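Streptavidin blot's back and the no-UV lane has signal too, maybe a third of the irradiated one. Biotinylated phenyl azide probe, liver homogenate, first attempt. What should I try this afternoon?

Run homogenate without probe first. Liver is rich in endogenous biotinylated carboxylases, which give bands near 75 and 130 kDa, and sometimes above 250 kDa. Alongside it, repeat the plus and minus UV pair with these changes:

1. Preclear an aliquot with streptavidin beads for 30 to 60 minutes in the cold before adding probe. This should weaken endogenous bands.
2. Keep samples in foil under dim light through to loading, since stray light can activate the azide. Omit DTT until after irradiation.
3. Try threefold and tenfold less probe if the background is probe-dependent, and acetone-precipitate to remove the excess. If it persists in the dark, test an aliquot with its thiols blocked by N-ethylmaleimide. Some aryl azides attach to very reactive cysteines without UV at millimolar levels, though this may not apply at micromolar ones.

Block with BSA, as milk contains biotin. If you have the parent ligand, add a UV lane with a 50-fold excess. Bands that need UV and are competed away are the ones to pursue.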